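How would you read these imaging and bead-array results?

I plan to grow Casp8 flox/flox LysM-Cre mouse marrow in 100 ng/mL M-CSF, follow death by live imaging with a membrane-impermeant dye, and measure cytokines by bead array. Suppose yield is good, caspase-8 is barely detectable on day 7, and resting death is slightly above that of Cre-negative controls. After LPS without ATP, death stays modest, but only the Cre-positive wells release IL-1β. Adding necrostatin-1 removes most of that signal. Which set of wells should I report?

Report both, with the inhibitor-free wells as your main result. Necrostatin-1 suppresses ATP-independent IL-1β secretion in caspase-8-deficient macrophages, so treating the inhibited wells as the clean version would discard part of the phenotype. That holds whether you read the cytokine with beads or an ELISA.

Getting live cells is plausible too. Flox/flox marrow with a myeloid Cre can produce deficient macrophages at that M-CSF dose without rescue, and they can show extra death at rest. Their survival may depend on deletion being partial or late. Labs get differing results and there is little evidence on yield, so establish it for your own colony.

1. Grow marrow from about three Cre-positive and three Cre-negative mice. If you normally use another medium, run it alongside, since high-dose M-CSF is not a proven improvement.
2. Replate equal viable numbers on day 6, and record the yield from each mouse.
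3. On day 7, test the cultured cells for residual floxed allele by PCR and for caspase-8 by immunoblot. The mouse's genotype is not enough, because cells that escape deletion can take over a culture.
4. Measure death at rest and after LPS. Add an LDH assay to your imaging, since dead cells can detach and leave the field.
5. Stimulate both genotypes with vehicle or 30 µM necrostatin-1 in parallel, and show death beside each cytokine result.

A batch that retains caspase-8 should not count as a knockout. If yield turns out poor or death high, try a Ripk3- or Mlkl-deficient background with matched controls, knowing that Ripk3 loss changes cytokine responses and may not lower resting death.

If your supposed pattern holds across mice, conclude that caspase-8 loss permits necrostatin-sensitive IL-1β release in your cultures. Continue without routine rescue and verify each batch.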